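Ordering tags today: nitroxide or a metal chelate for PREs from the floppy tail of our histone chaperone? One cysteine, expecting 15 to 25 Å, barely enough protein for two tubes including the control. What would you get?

I'd get the nitroxide, MTSL. It is small, usually labels cleanly, and lets you record the control on the same sample after reduction, leaving half your protein in reserve. A chelate normally needs a separate diamagnetic sample, and its bulk and any charge can bias a floppy tail, especially an acidic one, as many histone chaperones have.

The compromise is reach. Expect clear effects at 15 Å, weaker ones around 20 Å and possibly little at 25 Å, because tail motion reduces the PRE.

1. Order MTSL, sodium ascorbate and small desalting columns. Rehearse the desalting with a cheap protein to check recovery.
2. Reduce half your protein with 5 mM DTT, desalt into reductant-free buffer near pH 7, and immediately add tenfold excess MTSL from an acetonitrile stock. Leave it overnight at 4 °C in the dark.
3. Remove free label thoroughly and check for a 184 Da mass increase, since unlabelled protein makes PREs look too weak. Keep DTT and TCEP out, as both remove the tag.
4. Record the paramagnetic data at about 50 to 100 µM to limit intermolecular effects. Use a two-point amide proton R2 measurement if sensitivity permits, or HSQC intensity ratios for a contact map.
5. Add five equivalents of fresh, pH-matched ascorbate from a concentrated stock. Once the peaks stop growing, often after an hour or more, repeat with identical settings.

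I'd choose a gadolinium DOTA-type tag, with its lutetium or yttrium counterpart as the control, if the result hinges on distances near 25 Å. It reaches further but commits both tubes. If your protein needs a reductant, choose a version with a thioether linkage.

With either tag, brief close approaches dominate the PRE, so interpret the results as contacts the tail samples. If your chaperone is a dimer, those contacts can be with either subunit.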